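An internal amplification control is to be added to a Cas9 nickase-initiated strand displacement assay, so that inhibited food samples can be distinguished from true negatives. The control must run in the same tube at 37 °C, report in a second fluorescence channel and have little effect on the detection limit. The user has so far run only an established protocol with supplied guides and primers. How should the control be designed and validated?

I would make a synthetic double-stranded control that uses your existing guides and primers but carries a different probe site. This tests every enzymatic step without a second assay to design. It will compete with the target, so use as little as possible.

Copy the target region, including both protospacers, both PAMs and about 50 to 100 bp of flank on each side. Keep the entire primer binding sites, which usually extend inward beyond the protospacers. Replace only the probe site with a sequence of similar length and GC content, free of hairpins, nicking enzyme sites and matches to your foods or organisms. If the supplied sequences are undisclosed, ask the supplier for the region to copy.

Use the same probe chemistry as for the target, starting at 100 to 200 nM, with a well separated dye, such as Cy5 alongside FAM. If you currently use an intercalating dye, you will need two specific probes instead, such as beacons that open at 37 °C. Run each template alone to check for cross-reaction and bleed-through.

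Titrate the control at 10, 30, 100, 300 and 1,000 copies in negative food extract, and choose the lowest level that is positive in 20 of 20 replicates. Then compare target detection with and without it, using about 20 replicates each at one third, one and three times the detection limit. If sensitivity suffers, try a slightly longer control. Separate guides and primers are the fallback, but need much more optimisation.

Finally, challenge weak positives with difficult foods and an inhibitor dilution series, confirming that the control fails no later than the target. Set its acceptable threshold time from uninhibited runs. A negative is valid only with a timely control, while a target positive stands even if the control is outcompeted. Otherwise, re-extract or retest at a tenfold dilution.

Store single-use aliquots in carrier DNA, and keep the concentrated stock away from your setup area.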